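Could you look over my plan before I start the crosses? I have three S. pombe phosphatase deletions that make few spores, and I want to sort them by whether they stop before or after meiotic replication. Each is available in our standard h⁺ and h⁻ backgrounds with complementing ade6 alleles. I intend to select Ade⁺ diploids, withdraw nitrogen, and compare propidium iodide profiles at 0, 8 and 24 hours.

Change the parents first. Diploids made your way include cells that express a single mating type, which can resemble an early arrest, and cells that mate, which can pass for replicated cells. Either could put a phosphatase in the wrong class.

Move each deletion into prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 strains, which cannot switch mating type. Have natMX linked to P, hphMX linked to M, and a third marker on the deletion. Mate on malt extract, streak the next day onto yeast extract with nourseothricin and hygromycin, and start your cultures from fresh colonies. Build the wild type identically.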